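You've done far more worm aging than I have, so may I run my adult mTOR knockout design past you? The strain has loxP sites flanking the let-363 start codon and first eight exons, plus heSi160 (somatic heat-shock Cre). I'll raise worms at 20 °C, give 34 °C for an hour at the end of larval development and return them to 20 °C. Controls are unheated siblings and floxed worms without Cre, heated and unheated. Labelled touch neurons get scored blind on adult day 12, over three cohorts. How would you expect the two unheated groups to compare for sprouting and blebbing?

Consider what an unheated worm carrying Cre experiences. It hatches, develops and ages at 20 °C, well below the temperatures that strongly induce a heat-shock promoter. A few minutes on a room-temperature bench during transfers won't approach an hour at 34 °C, and any stress during final mounting comes too late to delete the gene, deplete the protein and grow a branch.

Because excision is permanent, I'd still consider occasional promoter leak. Widespread early loss of let-363 causes larval arrest, so it would be conspicuous, and those animals wouldn't reach your scoring. Scattered later excision could go unnoticed, but to shift the group's score it would probably have to remove both copies in a sizeable share of touch neurons, or the tissues influencing them, early enough for existing LET-363 to run down. As a rough illustration, if 5% of neurons became null and that halved their sprouting, a 40% frequency would become 39%. Basal activity at 20 °C is much likelier to give that sort of sparse mosaicism than extensive deletion, and heat-shock inducibility declines once adulthood begins.

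The other difference is the heSi160 insertion and its accompanying background. A largely silent, single-copy transgene gives little reason to expect altered neuron shape in otherwise matched strains. Both groups carry the same loxP sites, so any effect of those on let-363 expression is shared.

I'd expect your two unheated groups to look much the same on day 12, with both showing ordinary age-related sprouting and blebbing and no consistent difference across cohorts. Their neurons should overwhelmingly still have functional let-363. Your design already checks for a meaningful leak through that comparison, while the heated worms without Cre account for the heat pulse, so I'd run it as planned.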